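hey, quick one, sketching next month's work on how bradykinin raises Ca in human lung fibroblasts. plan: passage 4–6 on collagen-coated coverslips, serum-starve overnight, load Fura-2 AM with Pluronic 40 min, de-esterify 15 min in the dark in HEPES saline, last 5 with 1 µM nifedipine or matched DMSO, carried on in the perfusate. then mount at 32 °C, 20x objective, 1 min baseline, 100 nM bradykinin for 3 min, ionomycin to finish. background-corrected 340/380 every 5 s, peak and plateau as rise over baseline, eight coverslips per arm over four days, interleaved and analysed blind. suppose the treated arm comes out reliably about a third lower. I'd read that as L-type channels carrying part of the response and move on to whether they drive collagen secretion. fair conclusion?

Following one fibroblast through this protocol, I notice that it meets nifedipine five minutes before mounting, and nobody watches its calcium until the final minute before bradykinin. Whatever the drug does in that interval becomes part of the baseline that gets subtracted.

Some worries fall away quickly. Ultraviolet excitation degrades nifedipine, but pretreatment is in the dark, perfusion replaces the drug, and losing it would tend to hide inhibition. Absorption of excitation light at 1 µM should be negligible across a shallow chamber. DMSO, starvation, de-esterification and the disturbance of mounting are shared by both arms.

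The unobserved interval is harder to dismiss. Bradykinin acts through Gq and IP3, so its peak comes mainly from the endoplasmic reticulum, and its plateau usually depends substantially on store-operated entry. Both depend on the cell's condition when the agonist arrives. Although 1 µM is a reasonable dose, dihydropyridines can affect calcium handling beyond L-type channels. If nifedipine releases some stored calcium during the wait, the cell could start with a higher baseline, a smaller store, or both. Its rise could then be a third lower without any L-type current flowing during the response. An early transient might have ended before imaging, so matching baselines would not settle this. Blocking resting entry could also reduce store filling. Lung fibroblasts can express L-type channels, so your explanation is plausible, but these alternatives predict the same reduction.

I am fairly confident that this result alone risks mistaking an altered starting state for channel involvement, though I cannot say that the artefact will occur. I would add two checks before moving to collagen. First, record through nifedipine or DMSO addition, comparing unsubtracted ratios throughout. Second, repeat both arms with extracellular calcium removed just before bradykinin. A deficit that persists would point to stores or signalling. If nifedipine leaves resting calcium steady and the deficit requires external calcium, I would accept that L-type channels probably carry part of the response.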